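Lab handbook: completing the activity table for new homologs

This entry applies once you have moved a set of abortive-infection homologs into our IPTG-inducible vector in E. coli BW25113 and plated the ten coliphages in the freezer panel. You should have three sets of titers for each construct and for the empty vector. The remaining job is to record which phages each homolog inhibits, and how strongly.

It is customary to enter plating ratios directly, but these can underrate a homolog that reduces phage output without preventing plaques. Extra plates share that flaw.

1. **Assay every pair in broth before scoring it.** Apparent negatives matter most, because modest yield losses accumulate over successive cycles.
2. **Match induction, growth rate and log-phase density.** Unhealthy cells can mimic defense.
3. **Add 0.002 phage per cell, and dose a medium-only blank equally.** The low dose allows several cycles, and the blank gives input.
4. **Shake for about three hours, adjusted by pilot.** Controls must amplify a hundredfold to give enough range, but a plateau lets restrained phage catch up.
5. **Clear the cells and titer on plasmid-free BW25113.** This keeps the homolog from affecting the count.
6. **Record log10(vector R / homolog R), where R = final/input.** Average three biological replicates, state the spread, and rank within phages, whose cycle times vary.
7. **Enter both assays.** "No defense detected" requires two negatives. Broth's better performance is known from only one family, so check whether yours shows more on agar.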